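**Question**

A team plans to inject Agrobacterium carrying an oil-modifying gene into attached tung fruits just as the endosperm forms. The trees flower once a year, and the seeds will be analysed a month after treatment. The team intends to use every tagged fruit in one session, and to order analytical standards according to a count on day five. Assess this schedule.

**Model answer**

Everything rests on immature tissue surviving long after being wounded. Such tissue can fail gradually, possibly because injury disrupts cell division, so an early count overstates the final yield.

Young tung endosperm might behave this way. If so, day five would look encouraging, harvest would yield little, and a year would be lost. The grounds for suspicion come from castor, where seeds injected 20–30 days after pollination nearly all abort within 20 days, although many remain at five. Castor is therefore injected at about 40 days, at peak oil synthesis, with 50–60% lost despite dilute bacteria and a vent hole.

Tung needs its own comparison. The team should divide the fruits among several ages, including rapid oil filling, follow each for the whole month, and schedule the main experiment at the earliest age that leaves enough expressing survivors.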